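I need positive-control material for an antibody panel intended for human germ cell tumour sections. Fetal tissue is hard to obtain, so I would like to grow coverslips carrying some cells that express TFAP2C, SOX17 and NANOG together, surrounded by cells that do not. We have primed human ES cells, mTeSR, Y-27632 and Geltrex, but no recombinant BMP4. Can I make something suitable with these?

Yes, provided you put matrix over the cells on the day you seed them. The natural routine is to let them settle overnight and add matrix as the Y-27632 comes out. That produces epiblast-like or amniotic cysts without triple-positive cells, and you might wrongly reject a good antibody. An early overlay lets amnion-like cells induce germ cell-like cells beside them.

Treat the coverslips with 1% Geltrex for at least an hour at 37°C, then seed single cells at 30,000 per cm² in mTeSR with 10 µM Y-27632. Set a timer for 2 hours. When it rings, swap in cold-mixed mTeSR with 4% Geltrex, still containing 10 µM Y-27632. From 24 hours after seeding onwards, feed daily with 4% Geltrex medium without the inhibitor.

Fix on day 3, when a few percent of the cells should carry all three markers. Confirm your first batch with trusted antibodies, since lines and matrix lots can differ. These cells only resemble early germ cells, and you will still need to validate the panel under the processing used for your sections.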